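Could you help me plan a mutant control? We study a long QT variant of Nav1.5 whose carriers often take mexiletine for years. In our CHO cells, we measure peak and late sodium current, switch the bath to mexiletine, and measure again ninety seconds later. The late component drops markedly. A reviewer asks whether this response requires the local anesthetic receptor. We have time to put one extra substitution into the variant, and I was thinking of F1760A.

Go ahead with F1760A on your variant background. I would steer you to Y1767A if you were culturing cells in mexiletine for a day and finding extra peak current after washout, because that response can continue despite F1760A. Your measurement is a reduction within ninety seconds. However long patients take the drug, your assay reports acute block, where F1760 matters most.

Express the variant and the double mutant side by side in several independent transfections. First check their availability curves and make sure that the double mutant retains measurable late current. Hold both at a voltage giving full availability, and keep the pulse rate identical.

Record a baseline, apply increasing mexiletine concentrations until each response settles, and finish with washout. Measure leak-corrected late current in a fixed window, and include time-matched vehicle recordings.

Fit the fraction remaining to 1 / [1 + (concentration / IC50)^h], where h is the Hill coefficient. Compare log IC50 between constructs, accounting for transfection. A clear rightward shift that gating changes cannot explain would support involvement of the receptor.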